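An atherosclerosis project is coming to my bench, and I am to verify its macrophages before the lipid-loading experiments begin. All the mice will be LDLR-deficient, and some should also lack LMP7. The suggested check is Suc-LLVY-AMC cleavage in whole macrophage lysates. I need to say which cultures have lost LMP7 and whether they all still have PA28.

My main risk is calling a true knockout wild type. Whole macrophage lysates on this background can cleave the substrate normally without LMP7. There is no single result across labs, since activity falls in marrow macrophage gradient fractions and can be far higher in purified knockout cores. That discrepancy is unexplained, so I should see what my own lysates do.

A normal rate won't vouch for PA28 either. It boosts purified cores considerably, yet deleting it hardly moves macrophage gradient activity. Whether fresh lysates would reveal its absence has still to be worked out.

The essential job, then, is to blot every culture for both proteins. Alongside them I'll grow reference cells with both proteins intact, cells lacking LMP7 and cells lacking PA28α/β, matching the LDLR background where I can. Once blots confirm those references, I'll compare cleavage at equal protein and repeat from separate cultures.

A consistent shift either way would give me a quick preliminary screen for that protein, whereas overlap would leave only the blot. I'll release cultures for lipid loading once their bands match their expected genotypes.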